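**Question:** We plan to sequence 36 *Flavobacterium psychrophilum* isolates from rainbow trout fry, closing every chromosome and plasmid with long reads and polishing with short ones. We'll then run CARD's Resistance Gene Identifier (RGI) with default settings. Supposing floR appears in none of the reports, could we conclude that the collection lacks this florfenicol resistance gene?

**Best answer:** Most people would worry about assembly gaps, but your closed genomes take care of that.

My concern is that a fixed pass mark decides what you get to see. Marks set for typical positives exclude real but atypical ones, which then look absent. Electrophysiologists face this with small tumour immune cells, whose tiny proton currents would probably often fail acceptance rules designed for robust cells.

RGI's pass mark is a gene-specific alignment bitscore. If your isolates share a variant scoring just below it, you could report zero carriers while holding many.

In this species, a full-length floR with 99% protein identity can be graded Loose, a category hidden by default. Run `rgi main` with `--include_loose`, and keep hits with at least 80% identity and 80–120% of reference length, as unvalidated starting values. Confirm that alignments span most of the reference, and run ResFinder on every assembly. If both searches are negative, write "not detected", with versions and thresholds.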